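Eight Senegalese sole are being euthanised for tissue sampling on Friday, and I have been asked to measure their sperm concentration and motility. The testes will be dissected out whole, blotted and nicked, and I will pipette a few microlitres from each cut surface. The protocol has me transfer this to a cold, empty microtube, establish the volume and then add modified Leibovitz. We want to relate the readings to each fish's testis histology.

Seeing sole and an empty tube together made me stop and think. When these fish are stripped, milt leaves through the urogenital pore and almost inevitably meets urine. The resulting change in osmolality and pH seems to start the sperm prematurely, so even a few undiluted minutes are costly. For stripping, I would want extender waiting in the syringe.

On Friday, though, the sperm will come directly from isolated testes and will never meet urine. The protocol can stand, and measuring first lets me set an exact dilution for the counts.

I will use dry instruments, keep seawater off the tissue and cap the tubes so that the small samples do not evaporate. Once I know each volume, I will add four volumes of extender and hold the tube over ice. Counts will be multiplied by five, and by any further counting dilution. For motility, I will take three readings, each 30 seconds after seawater activation. I will label the results as testicular sperm, which may be less mature than stripped sperm.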